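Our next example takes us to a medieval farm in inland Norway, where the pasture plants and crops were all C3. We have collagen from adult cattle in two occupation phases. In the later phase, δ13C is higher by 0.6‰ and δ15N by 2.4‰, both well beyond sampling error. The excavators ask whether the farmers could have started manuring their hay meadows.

A hasty correction for wild forage would erase part of a real signal here. Where animals eat wild C4 herbs, both isotopes can climb naturally. In semi-arid northern China, those herbs run about 2.3‰ above C3 herbs in δ15N, roughly 1–5‰ by species, and you subtract that offset times the increase in C4 fraction. Findings elsewhere vary, so check local plants before borrowing it. But these cattle had no C4 plants to eat. We compare the phases directly, keep all 2.4‰, and pursue manuring as a reasonable candidate.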